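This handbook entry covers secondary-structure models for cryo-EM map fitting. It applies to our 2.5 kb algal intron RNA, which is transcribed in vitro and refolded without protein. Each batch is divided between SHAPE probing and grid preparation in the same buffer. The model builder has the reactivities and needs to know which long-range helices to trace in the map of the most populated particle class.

1. Confirm which state you are modeling. SHAPE restraints can hide functional pairings that are transient or need proteins, so searches for those also require an unrestrained fold. Here, the target is the dominant conformation of the probed batch itself.
2. Fold the full sequence with SHAPE and no distance limit, because the reactivities describe the molecules on the grid.
3. Trace probable helices with unreactive strands first, checking them against the density. Do not add candidates from an unrestrained fold, which ignores direct evidence about this sample.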